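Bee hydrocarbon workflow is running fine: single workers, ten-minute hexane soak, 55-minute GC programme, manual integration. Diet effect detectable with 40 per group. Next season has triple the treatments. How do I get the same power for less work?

I'd pool bees and automate the integration, since those cut both injections and hands-on time.

1. Pool three to five workers from the same cage per extract, scaling up the hexane and internal standard. Ten pools of five should roughly match 40 individuals if variation between bees dominates analytical error. Check first by averaging this year's bees into simulated pools and rerunning your test. If these are caged honeybees, cluster this year's profiles too. Same-age workers can split into nurse-like and forager-like types by about day 8, and pools hide whether diet changes that mix or the chemistry within each type. Stay with singles if that distinction, or other individual variation, is part of the question.

2. Build a target compound method in your instrument software, with retention windows and, if you have MS, qualifier ions. Validate it against about 20 manually integrated runs, then review only flagged peaks.

3. Shorten the GC programme by ramping quickly to just below where your first hydrocarbon elutes and trimming the final hold. Around 30 minutes is often achievable, but check that the alkene isomers still separate and a following blank is clean.

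4. Share one concurrent control across treatments. If all comparisons are against it, size it at the square root of the number of treatments times one group. For graded doses, fit a trend, which needs fewer bees per level.

Keep your cage and colony replication, because pooling can't replace it, and allow for the extra comparisons in your simulation. Freeze spare bees individually so you can follow up interesting results.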